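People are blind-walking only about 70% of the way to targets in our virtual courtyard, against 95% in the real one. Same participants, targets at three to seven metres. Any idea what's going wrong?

Quite possibly nothing is broken. Walking about 70% of the distance is a classic result in headsets, especially older ones, and your 95% outdoors shows that the procedure works. Newer headsets often do better, so give the setup an hour before accepting it as ordinary distance compression.

Check eye height first, since a camera that sits too high makes ground targets seem nearer. Its height above the virtual paving should match the person's measured eye height within a couple of centimetres. Then check scale: walking a taped five metres should move the camera five metres, and the model's dimensions should match the real courtyard. Finally, set the lens spacing for each person and remove any custom field-of-view setting.

People may also stop short because they fear a wall or cable. Have a few view a real target in the lab, then walk to it wearing the blanked headset. If they undershoot there too, give them more overrun space and some blind-walking practice.

If all that passes, five to ten minutes of walking around virtually with vision usually reduces the shortfall considerably. It also recalibrates walking and can carry over to real trials, so run those first. If uncorrected perception is what you are studying, skip the practice and report virtual performance relative to each person's real baseline.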